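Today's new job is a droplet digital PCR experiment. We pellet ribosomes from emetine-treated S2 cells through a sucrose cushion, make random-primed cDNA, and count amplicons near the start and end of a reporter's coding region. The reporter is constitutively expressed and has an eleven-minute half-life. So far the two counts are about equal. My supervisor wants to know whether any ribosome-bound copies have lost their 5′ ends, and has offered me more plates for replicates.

Every intact molecule contributes to both counts, so I am looking for a small difference between two large numbers. More wells would improve precision, but ongoing transcription would keep that difference just as small. I would gain more by reducing the intact background in the cells.

I'll stop transcription with actinomycin D at 5 µg/mL and let decay run for eleven minutes. By 2^(−t/half-life), roughly half the full-length copies will remain at that point, with others partway through degradation. Emetine then goes into the same flask at 100 µg/mL for ten minutes before harvest. Truncated molecules should now make up more of the pellet's reporter RNA, raising the 3′ to 5′ ratio.

I can't assume that a schedule meant for Northerns is best for this readout. I'll compare eleven minutes, five minutes and no shutoff, calibrating both assays against intact RNA. Other large particles also pellet, so I need a harringtonine runoff control in place of emetine. Any excess of 3′ ends will be reported as evidence of intermediates, with no decay rate calculated from it.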